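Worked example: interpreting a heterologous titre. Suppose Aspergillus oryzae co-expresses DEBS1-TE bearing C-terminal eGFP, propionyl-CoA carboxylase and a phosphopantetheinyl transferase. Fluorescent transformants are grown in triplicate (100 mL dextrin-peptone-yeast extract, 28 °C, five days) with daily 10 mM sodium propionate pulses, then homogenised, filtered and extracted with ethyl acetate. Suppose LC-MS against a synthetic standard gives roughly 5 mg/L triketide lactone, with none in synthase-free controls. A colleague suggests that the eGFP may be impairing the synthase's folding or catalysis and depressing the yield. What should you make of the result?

Take the result at face value. The fungus makes active DEBS1-TE and yields roughly 5 mg/L of triketide lactone under these conditions. The tag is unlikely to be costing much, and it gives no reason to doubt that conclusion.

The product matches a synthetic standard and is absent without the synthase. To make it, the enzyme must be phosphopantetheinylated, dimerise, load a starter unit, carry out two extensions with their ketoreductions, and release the lactone. A tag that seriously disrupted folding would have trouble leaving all of those steps working.

For eGFP to depress the yield substantially, it would have to destabilise or obstruct the synthase enough for active enzyme to limit production. Its position makes that unlikely. It is an independently folding domain of about 27 kDa at the end of a polypeptide more than ten times its size, and it is translated after all the catalytic domains. In native DEBS1, the C-terminus docks with the next subunit, so a tag there could matter. In DEBS1-TE, the thioesterase releases the product and no docking is needed. Fluorescence indicates that translation reaches the end of the fusion, although the lactone is the real evidence of activity.

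Nor does the titre suggest a defect that needs explaining. It amounts to about 0.5 mg per flask, a reasonable yield for a large bacterial synthase in an unoptimised fungal host that depends on an introduced carboxylase for methylmalonyl-CoA and an introduced transferase for activation.

Only an untagged comparison could exclude a modest effect, but finding one would simply mean that another construct makes somewhat more. The measurement for this strain would stand. Report functional expression of DEBS1-TE–eGFP in A. oryzae, producing approximately 5 mg/L triketide lactone after five days with propionate feeding, together with the spread across the triplicates.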